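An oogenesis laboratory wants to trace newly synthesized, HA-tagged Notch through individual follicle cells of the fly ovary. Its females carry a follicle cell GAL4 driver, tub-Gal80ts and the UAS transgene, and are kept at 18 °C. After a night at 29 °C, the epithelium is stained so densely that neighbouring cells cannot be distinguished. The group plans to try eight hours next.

**1. Which induction should they try first?**

They should try two hours. Waiting for strong expression misses the onset, when scattered single cells may already be detectable.

**2. Where should they look?**

They should search whole cells at high magnification. New Notch is expected in perinuclear endoplasmic reticulum, which Calnexin staining can confirm.

**3. How can they follow it onward?**

They should return the flies to 18 °C and fix ovaries hourly. The evidence comes from wing discs, so they must check for sparse labelling and adjust the pulse.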